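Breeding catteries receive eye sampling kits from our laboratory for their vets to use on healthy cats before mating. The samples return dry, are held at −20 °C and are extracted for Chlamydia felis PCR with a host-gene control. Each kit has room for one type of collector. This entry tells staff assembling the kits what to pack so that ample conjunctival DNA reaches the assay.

Pack small, soft flocked swabs.

1. Refuse cervical brushes as substitutes. Despite feeling more abrasive, they deliver only about a fifth as much host DNA from healthy cats' eyes.
2. Assess replacements after extraction, because cells left on the collector contribute nothing. Allocate old and new devices randomly to opposite eyes of healthy cats and compare host Ct within animals. Each cycle lower means about double the DNA.
3. Recheck whenever the extraction kit changes, because the evidence is limited to one workflow and does not establish diagnostic sensitivity.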